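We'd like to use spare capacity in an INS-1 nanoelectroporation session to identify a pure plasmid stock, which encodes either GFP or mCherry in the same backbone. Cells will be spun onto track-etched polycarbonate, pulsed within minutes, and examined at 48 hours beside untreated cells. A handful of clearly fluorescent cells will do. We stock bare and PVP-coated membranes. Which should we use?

Your schedule asks for a seal immediately after forced contact, when slow adhesion can leave gaps and reduce transfer. That probably explains why freshly spun INS-1 cells take up little plasmid on either of your surfaces, or even on fibronectin, and far more on alumina. It would mislead anyone judging a construct by how many cells light up.

You, though, are asking only which colour appears. Poor delivery may well leave you with few positives, but it cannot turn a green protein red, and a few are all you need.

Use whichever membrane is already open. Spin at 200g for one minute, apply your usual pulses, and reseed. At 48 hours, scan both channels against the untreated cells, and label the tube by the colour you find; these surfaces may give no positives at all, in which case repeat on an alumina-coated membrane or use your routine transfection method.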